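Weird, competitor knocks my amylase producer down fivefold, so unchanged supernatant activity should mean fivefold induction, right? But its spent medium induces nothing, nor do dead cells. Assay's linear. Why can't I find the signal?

There may be no signal to find. Fivefold induction assumes that accumulated amylase is proportional to cell count, which a linear assay doesn't establish. I'd consider these explanations, likeliest first:

1. Amylase has plateaued with density, possibly because starch breakdown products repress its expression. A fifth as many cells could then reach the same activity unaided.

2. The enzyme was made before the producer declined. Amylases are often stable, so a population that grew normally and was killed late could leave the usual activity behind. Add cell-free producer supernatant to a competitor culture to see how long the activity lasts.

3. The competitor contributes activity. Assay it alone in the same medium, including starch. If its spent medium already reads blank, this is less likely, though a starch zymogram could reveal an enzyme it makes only in coculture.

4. You are undercounting producers, or they are releasing enzyme as they lyse. Injured or clumped cells plate poorly, especially on selective agar, so check counts by microscopy or strain-specific qPCR, remembering that qPCR also detects dead cells. Lyse a monoculture pellet to see whether it holds enough amylase to matter.

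5. Induction is real, but needs a live competitor. It could consume glucose and relieve catabolite repression, or act through contact, and your two tests could miss either.

Your strain may not plateau, so test that first. Grow it alone to final densities spanning its monoculture and coculture counts, varying inoculum or a limiting nutrient while keeping starch and harvest time fixed. Plot activity, as a rate per millilitre, against density. Read off the expected activity at the coculture count and add any from the competitor at its own coculture density. If that matches your coculture, you have no induction to explain.

If an excess remains, run a time course of both monocultures and the coculture. Sample every one to two hours through growth and decline, measuring activity, producer counts and glucose, to see whether the enzyme accumulated before the producer fell. Higher production per cell per hour wouldn't itself prove a signal, since sparser cells may simply be less repressed.

If the excess is still unexplained, check it by RT-qPCR of the amylase transcript against producer-specific reference genes, using a monoculture at matched density and growth phase. Then separate the strains with a 0.2 µm membrane. An effect across it suggests nutrient depletion or an unstable signal, while losing the effect suggests contact. I'd hold off on fractionating spent medium until then.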